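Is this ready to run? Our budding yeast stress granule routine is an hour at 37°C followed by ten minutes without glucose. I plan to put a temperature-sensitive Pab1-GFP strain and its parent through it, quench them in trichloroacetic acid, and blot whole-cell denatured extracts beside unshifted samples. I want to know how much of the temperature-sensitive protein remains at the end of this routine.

Degradation during lysis is the obvious fear, but your acid quench deals with it.

I did pause over the long treatment that your reference receives, since a control with effects of its own can mask a difference. In some leukaemia lines, the supposedly inactive compound PIR3.5 inexplicably kills more cells than the inhibitor it is paired with. Here, an hour at 37°C can suppress granules in the parent, which could hide a mutant's defect if you were counting foci.

You are measuring total protein, however, which a denatured whole-cell extract recovers whether or not it sits in granules. They may well be suppressed, but the blot will still tell you what remains after this exact routine. Keep the hour, load equal amounts, and compare shifted with unshifted lanes as planned.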